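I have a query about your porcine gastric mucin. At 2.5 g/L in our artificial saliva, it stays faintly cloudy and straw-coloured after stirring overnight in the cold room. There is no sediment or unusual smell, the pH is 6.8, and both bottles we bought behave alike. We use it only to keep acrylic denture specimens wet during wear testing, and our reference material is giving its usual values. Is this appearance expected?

Yes, that appearance is expected. Porcine gastric mucin contains very large glycoproteins and aggregates that scatter light, so at 2.5 g/L it normally forms a faintly cloudy, straw-coloured dispersion, even after overnight stirring. With both bottles behaving alike and your reference material giving its usual values, you can carry on using it as it is.

There's no need to filter or centrifuge it, which could remove mucin and change the lubrication. Just keep it refrigerated between runs and swirl it gently before use.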